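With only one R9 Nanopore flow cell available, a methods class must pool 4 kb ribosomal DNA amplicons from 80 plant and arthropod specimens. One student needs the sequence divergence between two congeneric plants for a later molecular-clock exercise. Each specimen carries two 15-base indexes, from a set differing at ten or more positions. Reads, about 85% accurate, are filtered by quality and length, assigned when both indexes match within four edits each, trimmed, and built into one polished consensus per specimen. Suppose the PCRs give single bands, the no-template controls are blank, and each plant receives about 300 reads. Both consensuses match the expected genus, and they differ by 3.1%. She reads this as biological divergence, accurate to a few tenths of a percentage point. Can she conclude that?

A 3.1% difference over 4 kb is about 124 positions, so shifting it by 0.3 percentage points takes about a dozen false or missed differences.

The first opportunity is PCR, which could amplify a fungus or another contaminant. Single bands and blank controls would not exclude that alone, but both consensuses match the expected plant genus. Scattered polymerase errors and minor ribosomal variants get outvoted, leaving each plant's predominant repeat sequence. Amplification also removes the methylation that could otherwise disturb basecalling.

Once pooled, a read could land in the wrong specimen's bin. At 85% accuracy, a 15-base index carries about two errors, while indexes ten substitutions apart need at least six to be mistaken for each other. That margin, however, assumes substitutions in a correctly located tag. A search allowing four edits also accepts shifted alignments and chance resemblances in neighbouring sequence, and the noisiest indexes carry well over the average two errors. Demanding a match at both ends reduces the leakage without telling me how much remains. A 300-read bin could be that full partly because it has collected other specimens' molecules, with the consensus still close enough to name the genus.

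Here deduction runs out and I have to lean on what has been measured experimentally. Consensuses built after four-edit assignment can be wrong at something like one base in fifty, apparently because foreign reads get into them, and tightening to two edits tends to remove most of that error. The basis for that figure is slim, but her claim has room for only a dozen mistakes, and this could introduce several dozen in each plant.

No, the stated accuracy is not established. She should rerun the assignment on her existing data with a two-edit limit, polish new sequences and use their distance for the clock. Screening the bins for mixed taxa will show whether crossover has been cleared, and each should still hold a minimum of 30 reads, with 100 a better target.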